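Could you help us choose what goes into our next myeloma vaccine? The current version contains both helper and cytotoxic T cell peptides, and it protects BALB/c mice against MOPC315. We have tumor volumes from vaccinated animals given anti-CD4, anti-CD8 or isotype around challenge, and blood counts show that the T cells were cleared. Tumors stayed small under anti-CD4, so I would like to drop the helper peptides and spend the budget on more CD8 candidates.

A depleting antibody can attack any cell bearing its target, including the tumor. MOPC315 reportedly expresses CD4, although the evidence is thin, so direct killing could be hiding lost protection.

Keep the helper peptides for now. Stain your challenge stock and tumor from untreated mice with the depleting clone, excluding host lymphocytes. If both are negative, your reading of the challenge phase stands, though helpers may still support priming. If either is positive, knock CD4 out of the tumor, confirm preserved growth and protection with no direct antibody effect, and repeat the depletion before choosing peptides.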